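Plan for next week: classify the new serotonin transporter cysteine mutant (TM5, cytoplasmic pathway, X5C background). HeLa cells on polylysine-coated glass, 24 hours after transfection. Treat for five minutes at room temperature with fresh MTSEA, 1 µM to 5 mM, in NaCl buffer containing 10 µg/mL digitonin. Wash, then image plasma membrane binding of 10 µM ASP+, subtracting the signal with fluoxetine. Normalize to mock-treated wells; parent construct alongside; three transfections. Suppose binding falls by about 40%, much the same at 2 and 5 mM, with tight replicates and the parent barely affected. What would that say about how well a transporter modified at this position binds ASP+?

The tempting reading is that every transporter gets modified and each keeps about 60% of its binding. But I would see the same average if 40% were modified and bound nothing, so I need to know what makes the curve level off.

Could the reaction simply be unfinished? If 2 mM inactivated 40% in five minutes, 5 mM should inactivate about 72%, which tight replicates would easily distinguish. Fresh MTSEA loses only part of its strength in that time and vastly outnumbers the transporters. Damage elsewhere in the protein is also unlikely, given a nearly unaffected parent. So the reaction has probably finished wherever it can proceed.

That leaves the question of where it can proceed. My digitonin is only about 8 µM, or 4 nmol in half a millilitre, while a hundred thousand cells hold perhaps one or two nanomoles of cholesterol. That is a modest excess for five minutes, and digitonin tends to open some cells fully while leaving others sealed. MTSEA can cross membranes as the free amine, but in a sealed cell it meets millimolar glutathione, which could protect a cytoplasmic cysteine. Higher doses might overwhelm that protection, though I cannot count on it. Opening only 40% of the cells could therefore give a plateau, and the same digitonin treatment would reproduce it across transfections. Neither the parent nor fluoxetine subtraction would expose this.

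Even with complete labelling, a single ASP+ concentration would not separate weaker affinity from altered fluorescence or fewer binding-competent transporters. That matters only once I know the remaining signal comes from modified protein.

I will read the result as showing a reactive cysteine whose modification lowers the signal, with residual binding undetermined. Incomplete permeabilization is a substantial risk, though unproven. Since I am imaging anyway, I will include a far-red impermeant nuclear dye and compare only stained cells in treated and mock wells. If those cells still retain about 60%, I will accept partial impairment.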